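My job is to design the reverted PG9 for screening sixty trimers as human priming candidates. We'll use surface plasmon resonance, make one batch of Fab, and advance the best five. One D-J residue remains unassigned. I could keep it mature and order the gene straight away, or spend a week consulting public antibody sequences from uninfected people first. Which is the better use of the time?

Keeping it means treating one person's result as typical of a process that everyone runs separately. Chance makes such results differ, and an example picked for its success is a particularly doubtful guide to the rest.

PG9 was picked for neutralising well, and our recipients' junctions won't have been. Its mature residue may make trimers look better than they are, possibly by accommodating a glycan that the common residue helps displace. We could advance five that ordinary precursors ignore.

I'll take the week, because the construct should resemble what most people have. I'll match the D motif through the end of HCDR3 in several deep, unexposed repertoires, wildcarding that position and counting clonotypes once per donor. For PG9 the commonest residue is tyrosine, neither mature nor D-encoded. Once I've confirmed that across donors, it goes in, even if we lose signal.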